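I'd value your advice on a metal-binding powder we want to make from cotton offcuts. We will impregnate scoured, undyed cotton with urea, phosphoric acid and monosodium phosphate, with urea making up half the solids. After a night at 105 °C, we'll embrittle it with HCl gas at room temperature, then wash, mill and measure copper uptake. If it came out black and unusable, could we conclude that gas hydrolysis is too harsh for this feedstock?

Dyes and mill finishes are the obvious suspects with textile waste, but scoured, undyed cloth gives you little reason to blame them.

I would look instead at the handover between two chemical treatments with no rinse separating them. The second acts on everything the first has left. If you rely on heat to clear an ingredient, and it breaks down more slowly than the water evaporates, you can end up testing that ingredient's behaviour while believing that you are testing the substrate.

One night probably leaves over half your urea in the cloth. Cotton in that undercured state blackens almost instantly in HCl gas, even when it goes in dry and white, and no washing reverses it. The likely culprit is urea or its decomposition products, although the mechanism is unknown. A black product would therefore not show that your offcuts are unsuitable, and you might abandon a workable route.

Give the cure about three days at 105 °C in a ventilated oven, weighing as you go. Expect a steady decline for roughly 36 hours, followed by a tail to about 55 hours as unstable products decompose. Your loading may shift those times, so wait for the mass to nearly level off at around half the initial dry solids. Don't heat indefinitely, because ammonia loss acidifies and browns the cloth. Then let it regain about 6% moisture and gas one scrap. It should darken only slightly. If it goes black, extend the cure before judging the feedstock.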